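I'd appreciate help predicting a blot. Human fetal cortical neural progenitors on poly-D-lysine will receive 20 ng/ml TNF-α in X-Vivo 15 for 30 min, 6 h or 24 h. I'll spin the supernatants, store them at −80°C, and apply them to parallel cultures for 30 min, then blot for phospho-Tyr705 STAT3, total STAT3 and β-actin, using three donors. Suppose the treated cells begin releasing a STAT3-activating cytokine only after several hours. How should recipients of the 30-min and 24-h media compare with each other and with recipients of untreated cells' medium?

Recipients of the 24-h medium should show a clearly stronger phospho-Tyr705 band, while recipients of the 30-min medium should look like those given untreated cells' medium. The cytokine will have accumulated by 24 h but will be absent at 30 min, and a 30-min exposure is well suited to detecting JAK-mediated STAT3 phosphorylation.

The transferred media will also contain TNF-α, since spinning doesn't remove it. Could that produce the band by itself? TNF receptors signal mainly through NF-κB and MAP kinases, and their effect on STAT3 Tyr705 is usually indirect, through induced cytokines. In your cells that release takes several hours, far longer than the recipients' exposure. Your time course also contains the relevant control, because the 30-min medium carries at least as much of the added TNF-α as the 24-h medium. Any direct effect would be at least as strong with the early medium, so carryover cannot explain a response that appears only with the late one. Spinning removes cells and debris, and a single freeze at −80°C should preserve most cytokine activity.

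The expected pattern therefore holds: untreated and 30-min media should give similar basal phospho-STAT3, and 24-h medium should give a marked increase. The 6-h medium may be basal or intermediate, depending on when release begins. Total STAT3 and β-actin should be unchanged, so the phospho-to-total ratio should rise in the same direction for all three donors, even if its size varies.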